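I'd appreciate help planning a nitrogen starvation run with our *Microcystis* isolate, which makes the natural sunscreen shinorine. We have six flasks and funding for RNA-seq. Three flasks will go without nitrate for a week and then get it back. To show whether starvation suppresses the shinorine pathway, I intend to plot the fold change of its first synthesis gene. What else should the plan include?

Include the rest of the cluster, and shinorine itself. For the microcystin cluster in one strain of this genus, starvation lowers product per cell while individual gene readings rise, fall or barely register a difference. Your cluster may differ, but a lone gene could give you the wrong direction.

Collect RNA, shinorine per cell and a stress indicator from all six flasks at one fixed hour daily, continuing after nitrate returns. Whether fewer samples would serve is untested. Make strand-specific libraries, and give every gene its own plot beside the shinorine curve.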